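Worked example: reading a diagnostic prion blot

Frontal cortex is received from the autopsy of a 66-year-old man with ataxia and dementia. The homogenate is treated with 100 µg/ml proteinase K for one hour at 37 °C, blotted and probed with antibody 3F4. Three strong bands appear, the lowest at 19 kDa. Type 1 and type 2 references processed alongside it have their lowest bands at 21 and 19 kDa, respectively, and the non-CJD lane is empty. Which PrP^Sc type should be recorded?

Record type 2. The lowest band is the unglycosylated fragment, which runs at 21 kDa in type 1 and at 19 kDa in type 2.

Before applying this rule, check the antibody and the enzyme dose. When antibody 1E4 is used after only 5–10 µg/ml proteinase K, both type 1 PrP^Sc and largely protease-sensitive abnormal PrP can give a 19 kDa band. That observation rests on very few brains, but it means that such a blot establishes no type. One must then find out which band persists above 25 µg/ml.

Here the tissue received 100 µg/ml and was probed with 3F4. This is conventional, stringent typing, for which the artifact has not been shown. The controls confirm that the digestion worked, since both references run where they should and normal PrP has been cleared from the non-CJD lane.

The ordinary reading therefore stands, and no further digestions are needed. Confirm that the band aligns with the type 2 reference, and report type 2 together with the antibody and digestion conditions.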